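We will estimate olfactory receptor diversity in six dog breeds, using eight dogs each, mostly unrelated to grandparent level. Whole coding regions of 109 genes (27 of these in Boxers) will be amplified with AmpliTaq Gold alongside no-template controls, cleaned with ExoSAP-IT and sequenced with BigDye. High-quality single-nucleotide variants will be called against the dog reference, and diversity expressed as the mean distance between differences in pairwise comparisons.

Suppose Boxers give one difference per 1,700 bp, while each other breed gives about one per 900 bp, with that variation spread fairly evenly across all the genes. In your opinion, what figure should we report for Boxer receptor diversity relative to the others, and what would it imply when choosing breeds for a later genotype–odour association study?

Pairwise diversity is measured per base, so sequencing fewer genes mainly reduces precision. The Boxer subset could mislead if those 27 genes were unusually invariant in dogs generally, but variation is fairly even across genes in the other breeds, so the same subset should give about one difference per 900 bp there too. At roughly 25 kb, it supports an approximate comparison.

Report Boxer diversity as about half that of the other breeds (900/1,700, or 0.53), stating the genes and eight dogs sampled. For the association study, favour the more diverse breeds, since Boxers will offer fewer common receptor variants and therefore fewer genotype contrasts to test against odour responses.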